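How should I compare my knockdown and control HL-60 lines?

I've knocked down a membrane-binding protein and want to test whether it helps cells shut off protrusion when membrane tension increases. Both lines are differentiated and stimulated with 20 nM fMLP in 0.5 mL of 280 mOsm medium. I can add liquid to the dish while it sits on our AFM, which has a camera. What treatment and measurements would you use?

Most people would pipette in 0.5 mL of water and assume that swelling tightens the membrane. However, stimulated HL-60 cells can buffer that shock. At 140 mOsm, expect them to remain polarized, with tether forces still a little under 40 pN. Both your lines could then look unresponsive because tension barely moved. At 70 mOsm, expect roughly 55–60 pN and loss of polarity. Your first job is to find where buffering gives out.

1. Set up dishes receiving 0.5, 1.0 or 1.5 mL of water containing 20 nM fMLP. These reach 140, about 93 and 70 mOsm. For another target C, add 0.5 × (280/C − 1) mL.
2. Look through the camera first. If control cells keep their fronts, the dose is probably too weak.
3. Probe individual cells before the addition and again about five minutes later. Touch each with a concanavalin A-coated cantilever at 100 pN for 5–10 seconds, withdraw 10 µm, and wait. The step when the tether snaps is the static force, F.
4. Throw out multistep traces, which mean several tethers, and tethers surviving past 15 seconds, which acquire polymerized actin.
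5. Get apparent tension from T = F²/(8π²B), treating bending rigidity B as constant at about 2.7 × 10⁻¹⁹ J.
6. Settle on the mildest shock that repeatedly raises force above each cell's own baseline.

In controls, that shock should also release membrane-bound WAVE2 complex and boost phospho-Akt S473. Compare your lines before treatment too, since different starting tensions can converge at 70 mOsm. Because so much water has side effects, verify any phenotype using 40% radial stretch, with cells seeded on a pre-stretched substrate as the reference.

Don't skip the pilot. Experience elsewhere is mixed, and the modest evidence at 140 mOsm cannot rule out slight or fleeting rises. Titrate again if you change the medium, stimulation or timing.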